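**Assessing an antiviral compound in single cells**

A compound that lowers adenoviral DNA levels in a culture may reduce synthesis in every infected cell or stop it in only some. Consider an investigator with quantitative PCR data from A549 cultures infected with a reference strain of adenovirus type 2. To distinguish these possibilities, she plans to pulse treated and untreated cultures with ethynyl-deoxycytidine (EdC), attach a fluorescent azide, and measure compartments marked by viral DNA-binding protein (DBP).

A dim compartment indicates reduced synthesis only where the host cell can otherwise label viral DNA. HEK293 and HER911 cells do not meet this condition with EdC, and experiments in them require vinyl-deoxyuridine with an intercalating tetrazine probe. A549 cells do meet it, so the investigator's conventional design is sound.

Both cultures receive 2.5 µM EdC over the same interval, such as hours 16 to 20 of infection. They are then fixed, quenched, permeabilized, immunostained, and subjected to copper-catalyzed azide detection together. Infected cells processed without EdC supply the background, which is subtracted from the mean intensity within each nucleus's DBP compartments. Vehicle-treated cells serve as the positive control.

The corrected values are plotted cell by cell. A downward shift of the whole distribution suggests general inhibition, whereas separate bright and dark populations suggest that only some cells respond. DBP-positive nuclei lacking compartments should also be counted, since strong inhibition can prevent compartments from developing. Provided the vehicle control stains well, lost signal can be read in the ordinary way, as evidence of reduced viral DNA synthesis.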